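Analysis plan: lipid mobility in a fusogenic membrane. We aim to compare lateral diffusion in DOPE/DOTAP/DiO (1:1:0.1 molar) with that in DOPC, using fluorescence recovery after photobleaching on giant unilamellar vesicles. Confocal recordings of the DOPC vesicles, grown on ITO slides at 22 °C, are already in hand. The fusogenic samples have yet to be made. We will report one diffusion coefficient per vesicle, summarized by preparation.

Preparing both groups identically would be customary, but swelling at 22 °C would leave essentially no fusogenic GUVs to bleach. Plasma cleaning and stronger fields yield only occasional multivesicular objects, whose recovery curves would not describe a single bilayer. The probable cause is the roughly 5 mol% DiO, which favors nonlamellar connections at ambient temperature even though the chains are fluid.

We will therefore electroform the fusogenic group at 3 ± 1 °C, where the labeled mixture should be lamellar. Films on plasma-cleaned ITO will swell in 150 mM sucrose for three hours, with the chamber temperature logged. Cold pilot runs will establish how far above the DOPC amplitude to go.

Both groups will be measured at the same room temperature, since only formation requires cold. Eligible vesicles must appear unilamellar and have sedimented after 30 minutes at 20 °C in osmotically matched glucose on avidin-coated glass. Bright domains will be analyzed separately and will not disqualify a vesicle. Our report will state the differing preparation conditions and describe the structural explanation as inferred.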